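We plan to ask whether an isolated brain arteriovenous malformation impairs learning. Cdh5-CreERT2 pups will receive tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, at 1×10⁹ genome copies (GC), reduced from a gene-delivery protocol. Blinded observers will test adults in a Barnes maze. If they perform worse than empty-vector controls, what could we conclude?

An input taken from one setting is standing in for an outcome in another, although it reflects the original's needs. A chamber temperature that gives one mouse strain a controlled fever similarly overheats another.

Gene delivery needs broad coverage, but lesions probably need only rare initiating events. This dose yields nearly 60 and reduces survival. Poor learning would therefore describe heavily affected survivors, and would establish nothing about isolated lesions.

Set the dose by the intended burden. About 3×10⁷ GC gives roughly two lesions with adult survival. Pilot your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. After testing, survey every brain completely, and compare the single-lesion mice with controls.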